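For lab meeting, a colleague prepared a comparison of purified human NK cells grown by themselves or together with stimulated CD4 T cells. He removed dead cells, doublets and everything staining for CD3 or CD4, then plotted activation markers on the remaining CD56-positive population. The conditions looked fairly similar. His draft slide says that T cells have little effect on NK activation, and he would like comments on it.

The slide could be calling the effect small because responding cells were gated away. Activated T cells can hand CD3 to NK cells during contact, affecting anything from one in twenty to roughly two in five. Much of the NK population can also become CD4-dim. His exclusions therefore spare the controls while stripping real NK cells from the co-cultures, probably those with the most contact. Relying on CD56 alone would let some T cells in.

He should rerun the experiment with the NK cells dyed beforehand. First he must establish their purity, as the dye also enters contaminants. He should then treat them with 5 µM CFSE at room temperature for 10–15 minutes, followed by quenching and thorough washing. Toxicity or spillover calls for a lower dose, and no antibody should occupy the FITC channel. One labelled batch supplies both conditions, accompanied by unlabelled T-only wells and undyed NK cells to test for dye effects.

At collection, EDTA and pipetting will separate attached cells before staining for viability, CD56, CD3, CD4 and the readouts. The essential change is that every denominator becomes live singlets above a CFSE threshold set between the dyed and undyed populations. He should verify CD56 while leaving CD3-positive and CD4-dim events in.

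Hardly anything from T-only wells should pass. Dyed CD3-positive cells should show NK markers, single-cell scatter and CD4 well below T cell levels, whereas broad pulses with full T cell brightness point to conjugates. Longer cultures also require checking that division has not erased the dye separation.

Finally, he should report each donor's f, the share of dyed cells his first gate excludes. That gate shifts the percentage positive, P, by f × [P(retained) − P(excluded)], so a negative value means underestimation. This calculation matters because the evidence rests on few donors, and the activation bias is inferred.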